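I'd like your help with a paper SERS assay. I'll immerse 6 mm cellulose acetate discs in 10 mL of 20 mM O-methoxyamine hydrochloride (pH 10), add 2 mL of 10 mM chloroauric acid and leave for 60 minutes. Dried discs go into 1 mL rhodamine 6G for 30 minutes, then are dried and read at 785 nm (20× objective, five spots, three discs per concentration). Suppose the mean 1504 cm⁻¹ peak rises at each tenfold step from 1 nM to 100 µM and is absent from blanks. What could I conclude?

Let's follow a disc through the procedure. It first meets pH 10, which can strip some acetate groups from cellulose acetate. An hour in mild alkali should mainly alter the surface, though, and every disc gets the same treatment. The methoxyamine reduces the gold and may leave residues, along with chloride, but the blanks tell us that neither these nor the polymer supply our 1504 cm⁻¹ peak. That position fits a known rhodamine 6G ring stretch, and at 785 nm we expect little dye fluorescence.

Next, gold can deposit unevenly, so some spots will be much brighter than others. Could that create our trend? We average fifteen spots over three discs at each of six concentrations, and the brighter discs would have to line up with concentration throughout. Random ordering would do that about once in 720 tries. Patchiness will widen our error bars, but it is a poor explanation for five successive rises.

Then we soak and dry. At 1 nM we have only a picomole of cationic dye, so the disc and tube can deplete it, while at 100 µM the best gold sites may be filling up. Both effects bend the response curve, but neither invents a dye peak or a rising trend.

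We can conclude that the discs work as a SERS substrate for rhodamine 6G, with a concentration-dependent response from 1 nM to 100 µM and detection at the lowest level tested under these conditions. We would use an empirical calibration at the same volume and soaking time, with the measured scatter setting its precision and formal detection limit.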